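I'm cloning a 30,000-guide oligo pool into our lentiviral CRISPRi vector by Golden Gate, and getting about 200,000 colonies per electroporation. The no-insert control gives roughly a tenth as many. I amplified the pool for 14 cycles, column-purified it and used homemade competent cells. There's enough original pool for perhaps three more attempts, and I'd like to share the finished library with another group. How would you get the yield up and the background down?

Switch to commercial electrocompetent cells, such as Endura, since homemade cells are the likeliest limit. You have about sevenfold coverage and want at least 100-fold, or three million colonies. To check, transform 10 pg of pUC19: you want around 10^10 colonies per microgram.

The background is probably uncut or religated vector.

- Predigest the vector with your Golden Gate enzyme, dephosphorylate it and gel-purify under blue light. Redigest after assembly, provided your guides lack the site.
- Check the insert on a gel, because columns can retain primer dimers that compete in assembly. Fourteen cycles is reasonable.
- Assemble about 500 ng of backbone with a threefold to fivefold molar excess of insert, split across several reactions.
- Isopropanol-precipitate into a few microlitres of water, then electroporate about 100 ng per 25 µl of cells. Recover for an hour and plate at 30°C.

Pilot this with leftover amplicon to spare your pool, aiming for background below 1%, then scale up, usually to four to eight electroporations. If good cells still give few colonies, replace the enzymes and ligase buffer, then try separate digestion and ligation.

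Before sharing, sequence the library, looking for over 99% of guides and a 90th to 10th percentile ratio below ten. Send aliquots of the original maxiprep with the counts, since reamplification adds skew.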